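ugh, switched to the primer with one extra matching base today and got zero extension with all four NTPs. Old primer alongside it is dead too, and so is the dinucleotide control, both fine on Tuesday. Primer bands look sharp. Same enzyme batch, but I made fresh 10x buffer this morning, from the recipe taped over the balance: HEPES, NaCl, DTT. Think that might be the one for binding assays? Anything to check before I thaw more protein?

Your buffer is missing magnesium, so yes, that's probably the binding recipe. Unless you add metal separately, the polymerase can't catalyse anything, which explains why both primers and the dinucleotide died together. The sharp bands argue against RNase, and the new primer hasn't had a fair test yet.

Before thawing anything, compare the recipe with Tuesday's notes for MgCl2, any MnCl2, and the salt concentration. Use Tuesday's metal concentration if you have it. Otherwise 5 mM MgCl2 final, or 50 mM in the 10x, is a sensible start, keeping it a few millimolar above total NTP. Add any manganese separately on the day, since it oxidises in stored buffer.

If you have unquenched reactions or today's enzyme left on ice, add magnesium and incubate again, which may spare you an aliquot. Otherwise thaw one and run the old primer in today's buffer with and without magnesium, plus Tuesday's buffer if any remains. Include the new primer with magnesium so that a successful rescue also gives you your experiment. If it alone stays dead and pairs with just a few template bases, go back to the shorter overlap. In some promoter-binding polymerases, a primer pairing past the +1 (incoming nucleotide) site fails, probably because the NTP matching the +1 base outcompetes it.

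If only Tuesday's buffer works, check the new one's pH and salt, as unadjusted HEPES or a 10x arithmetic slip could also kill activity. If neither works, try fresh NTPs and then another enzyme aliquot. And write "binding only, no Mg" on that recipe.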